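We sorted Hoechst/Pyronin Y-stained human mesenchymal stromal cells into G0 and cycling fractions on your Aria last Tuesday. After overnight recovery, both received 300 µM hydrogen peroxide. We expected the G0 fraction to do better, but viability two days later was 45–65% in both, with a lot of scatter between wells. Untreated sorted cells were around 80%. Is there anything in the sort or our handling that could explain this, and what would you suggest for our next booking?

The staining is my first suspect. Pyronin Y can be toxic to live cells, and Hoechst plus UV excitation adds stress, so both fractions may have been injured before the peroxide. Your 80% baseline fits that, although sorting alone could contribute. G0 cells may also have begun re-entering the cycle overnight in serum.

The scatter more likely comes from the peroxide, because cells and pyruvate consume it quickly, making the effective dose depend on cell number. Count viable cells after sorting, plate equally, and add freshly diluted peroxide in pyruvate-free medium for a fixed one to two hours.

Before rebooking, compare unstained, Hoechst-only and double-stained cells without sorting, across roughly 100 to 600 µM peroxide. If the dyes sensitize them, titrate down, starting around 5 µg/mL Hoechst and 0.5 µg/mL Pyronin Y.

For the booking, let's use the 100 µm nozzle at about 20 psi, a low flow rate and a viability dye, collecting into complete medium. Bring enough for stained unsorted and unstained mock-sorted controls, and check Ki-67 in each fraction at dosing.

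If staining remains toxic, compare serum-starved and cycling cultures at matched density, challenged in identical medium. Should healthy, verified fractions still respond alike, G0 may not protect against peroxide, or peroxide may be driving the cycling cells into quiescence and protecting them too. To check that in your cells, follow a live CDK2 reporter through treatment and compare those that exit the cycle with those that continue.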